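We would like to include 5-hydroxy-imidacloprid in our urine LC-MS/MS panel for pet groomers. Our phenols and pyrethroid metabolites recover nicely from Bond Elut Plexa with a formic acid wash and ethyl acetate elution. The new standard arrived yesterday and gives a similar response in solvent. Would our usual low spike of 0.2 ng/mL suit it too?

Compare cartridges before choosing that number. Under your conditions, Plexa may lose most of this polar neutral, while Oasis HLB can recover nearly all of it. Switching blindly is risky too, since HLB can lose roughly nine tenths of some phenolic acids. These are thinly supported guides, so test your full panel on each. Alongside blanks, spike three portions of pooled urine before extraction and three afterwards. The ratio of their mean areas, before over after, gives recovery. Favor the analytes needing most sensitivity, give poorly recovered ones matching labeled standards, and then set spikes.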